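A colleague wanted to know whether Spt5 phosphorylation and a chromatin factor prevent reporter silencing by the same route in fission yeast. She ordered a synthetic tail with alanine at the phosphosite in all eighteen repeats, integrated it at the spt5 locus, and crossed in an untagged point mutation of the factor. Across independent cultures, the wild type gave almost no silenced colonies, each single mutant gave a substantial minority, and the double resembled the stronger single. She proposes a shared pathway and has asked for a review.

The usual first move is to compare the double mutant with what the singles predict, and that is the right move here. With negligible background and single-mutant frequencies a and b, independence predicts a + b − ab, while epistasis predicts about max(a, b).

That comparison can mislead when the substitutions are built on an array with fewer repeats than the native gene. The missing repeats then act as a third mutation, which can make members of one pathway look strongly synergistic. Her allele has eighteen repeats, the native number for fission yeast Spt5, and sits at its own locus. Her double mutant therefore carries only the two intended changes. She has no reason to rebuild it or add strains of other lengths.

She should calculate both expectations from her existing cultures and report the uncertainty across biological replicates. If the double matches the stronger single and falls clearly below independence, she can write that the genetics supports a shared pathway. Evidence that the factor binds the phosphorylated tail would strengthen that reading.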